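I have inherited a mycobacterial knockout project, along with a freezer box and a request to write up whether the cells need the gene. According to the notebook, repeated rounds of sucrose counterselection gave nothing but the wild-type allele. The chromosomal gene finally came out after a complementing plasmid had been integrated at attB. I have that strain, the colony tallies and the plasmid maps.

What have we actually observed? Nobody has yet seen a cell without this gene fail to grow. We have only failed to isolate one, which could also happen if the crossover were rare, or the mutant were outcompeted or sensitive to sucrose. I know of no good estimate of how often that happens, so I have to check this gene directly.

Once I have confirmed the native deletion, I need to take away the remaining copy. I'll transform the strain with an empty attB vector bearing a different marker, and give a second aliquot the same mass of that vector with the gene in it. The plates get only the incoming antibiotic, because the old one would force cells to keep the resident plasmid. I'll incubate generously, set aside doubly resistant colonies, and verify gene loss by PCR and Southern blot.

Then I'll compare true replacements per microgram. If the yields are alike, the gene is dispensable on this medium and I have my null. If only the gene-bearing plasmid gives replacements, I can argue for essentiality. Very rare nulls need sequencing for suppressors, and if nothing exchanges I'll turn to regulated depletion.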